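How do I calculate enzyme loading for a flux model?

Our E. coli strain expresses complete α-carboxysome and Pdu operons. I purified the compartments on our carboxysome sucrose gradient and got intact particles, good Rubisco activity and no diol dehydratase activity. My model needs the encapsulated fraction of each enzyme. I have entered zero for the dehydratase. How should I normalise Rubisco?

Best answer: Hold off on that zero. A carboxysome purification can leave Pdu compartments behind even though they are similar in size, so your model could end up placing an encapsulated enzyme in the cytosol.

Grow another culture and divide it before lysis. Put half through your existing protocol. Give the rest the standard Pdu purification: gentle B-PER II and lysozyme lysis in high-salt buffer with propanediol, clarification at 12,000 × g for 10 minutes, and pelleting at 20,000 × g for 20 minutes. Wash, resuspend and clear that pellet. Keep both protocols unchanged, because nobody knows what makes them selective.

Then measure both enzymes in both preparations, blot for both shell families and confirm integrity by electron microscopy. Track total activity through the lysates and discarded fractions too, since recovered activity reflects purification losses as well as loading.

This selectivity is known only from Salmonella, so check it by taking single-operon E. coli strains through both procedures. Estimate each enzyme's loading from the preparation that recovers its compartment, allowing for those losses.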